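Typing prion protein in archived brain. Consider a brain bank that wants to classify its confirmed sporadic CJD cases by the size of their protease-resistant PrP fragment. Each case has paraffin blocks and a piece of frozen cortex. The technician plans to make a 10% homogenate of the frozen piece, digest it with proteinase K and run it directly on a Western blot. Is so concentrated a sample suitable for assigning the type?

It is. Concentrated archival brain deserves suspicion in a different setting, when dewaxed paraffin tissue seeds RT-QuIC. At least one version of that assay gives reactions in some negatives at 10⁻² to 10⁻³ tissue. There, one excludes carry-over with separate new blades for defacing and sampling, then finds the dilution that best distinguishes cases from dozens of matched negatives.

This technician is blotting frozen tissue directly. Nothing is amplified, so the bands represent protein already in the sample. Diluting to 10⁻⁴ would generally just put that protein below detection.

The ordinary controls are sufficient. Digest a negative brain alongside the cases to show that normal PrP has been removed, and run type 1 and type 2 references on each gel. Adjust loading and exposure until the bands are distinct. The unglycosylated fragment runs at about 21 kDa in type 1 and about 19 kDa in type 2, and some cases contain both. The technician should proceed with the 10% homogenate and assign types against the references.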